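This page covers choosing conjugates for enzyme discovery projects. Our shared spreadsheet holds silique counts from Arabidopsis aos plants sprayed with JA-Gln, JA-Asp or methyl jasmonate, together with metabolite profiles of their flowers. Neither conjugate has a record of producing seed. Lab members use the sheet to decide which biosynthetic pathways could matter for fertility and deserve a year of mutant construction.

1. Before dropping a pathway, require reproducible rescue by identically delivered JA-Ile. This active hormone almost never rescues when sprayed, so sprays can eliminate good candidates.
2. Accept no substitute control. Methyl jasmonate succeeds routinely and free jasmonic acid occasionally, but neither demonstrates conjugate delivery.
3. Do not treat floral metabolite profiles as proof of delivery, since they cannot locate compounds in responsive anthers.
4. Keep unvalidated negatives on the shortlist, and pilot JA-Ile yourself. Supporting data are few, and formulations may differ.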